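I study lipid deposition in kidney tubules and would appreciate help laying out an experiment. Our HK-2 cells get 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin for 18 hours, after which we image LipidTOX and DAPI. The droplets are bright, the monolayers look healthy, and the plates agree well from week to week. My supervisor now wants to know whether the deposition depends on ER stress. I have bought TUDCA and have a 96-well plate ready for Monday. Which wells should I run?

The droplets in your images come from two sources. Cells store some fat simply because you feed it to them, and thapsigargin adds more on top. At a heavy palmitate load, feeding alone may supply half the signal or more. TUDCA can then show no effect whatever, even when it works at lighter loads. Background storage explains only part of that loss. The chaperone might also be overwhelmed, but that is untested. Your most important change is therefore to vary the palmitate.

1. Prepare 0, 50, 100 and 200 µM palmitate, all with 25 µM oleate and matched albumin. Keep the oleate, since thapsigargin alone may give little lipid to rescue.
2. Give each level four treatments: fatty acids alone, with 500 µM TUDCA, with 1 µM thapsigargin, and with both. Add TUDCA first.
3. Include carrier, TUDCA-only and thapsigargin-only controls. These 19 groups fill 57 wells in triplicate.
4. Collect RNA from a sister plate at about 4 hours for CHOP and spliced XBP1, which can fade by your endpoint.
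5. At 18 hours, measure lipid per nucleus. Check that cell counts hold steady and whether TUDCA lowers lipid without thapsigargin.
6. For each level, call the fatty-acid-only value F, the stressed value S and the TUDCA-treated stressed value R. Thapsigargin's share is (S − F)/S, and the rescued fraction is (S − R)/(S − F). Distrust that fraction when S is near F.
7. Treat 0 and 50 µM as the primary comparisons, then repeat independently at the lowest load that clearly separates S from F.

These doses rest on limited hepatocyte evidence, so let Monday's plate set the range for HK-2 cells. Rescue at low loads alone supports an ER stress contribution at those loads, allowing for TUDCA's other actions. If the stress markers do not fall, unchanged lipid tells you little.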